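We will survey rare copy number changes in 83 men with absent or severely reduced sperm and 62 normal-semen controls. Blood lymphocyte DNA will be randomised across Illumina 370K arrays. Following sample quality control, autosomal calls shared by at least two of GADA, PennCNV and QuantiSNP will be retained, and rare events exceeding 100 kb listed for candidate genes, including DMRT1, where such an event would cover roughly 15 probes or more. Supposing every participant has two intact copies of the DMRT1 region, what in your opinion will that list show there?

These arrays and callers were built for good-quality, essentially diploid genomic DNA, commonly from blood. They rely on most of the genome providing a two-copy baseline and on probes mapping uniquely. Your material fits well, since impaired sperm production does not change how blood DNA hybridises, and DMRT1, at 9p24.3, is autosomal and largely unique sequence.

The main risk is that intensity noise produces a false call. To reach your list, roughly 15 neighbouring probes would have to shift together, by a log R ratio of roughly −0.5 for a deletion or +0.3 for a duplication. With typical per-probe noise of about 0.2, the noise in their average is only about 0.05 if independent, making either shift very unlikely. Correlated GC waves matter more, and because all three callers read the same data, their agreement is not independent confirmation. However, strong waves usually fail sample quality control, and the residual ones are generally too shallow. PennCNV and QuantiSNP also use allele frequencies, so normal heterozygous SNPs would count against either event. Randomisation keeps any remaining batch effects from systematically favouring the patients.

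Lymphocytes do depart from germline DNA at their rearranged immunoglobulin and T-cell receptor loci, which can produce apparent deletions. Those lie on chromosomes 2, 7, 14 and 22, so they would not affect DMRT1.

I would expect the list to show no rare deletion or duplication over 100 kb at DMRT1, in either the 83 patients or the 62 controls. An isolated false call is possible but unlikely, and would warrant inspecting the intensity plots and checking by qPCR or MLPA. The empty entry would be a correct negative for events of that size, while saying nothing about smaller changes or point mutations.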